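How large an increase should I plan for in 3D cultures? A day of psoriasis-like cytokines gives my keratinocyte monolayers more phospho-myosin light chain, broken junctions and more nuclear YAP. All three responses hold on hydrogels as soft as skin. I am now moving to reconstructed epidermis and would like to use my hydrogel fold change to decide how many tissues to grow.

Your hydrogel cells all sit on matrix, whereas most cells in stratified epidermis sit on other cells. Plan for phospho-myosin light chain (pMLC) to decrease in tissue at 24 hours, however well you matched stiffness.

Inflammation enlarges the matrix adhesions that monolayers pull against, but weakens the junctions on which suprabasal cells depend. It also impairs differentiation. These explanations are unproven, and evidence for the reversal is narrow, so size your experiment from independent tissue pilots.

First map Ser19 and Thr18/Ser19 pMLC in untreated sections. Expect mainly basal cytoplasmic staining for the former and suprabasal outlines for the latter. Divide treated by control background-subtracted mean intensity within each model, then inspect individual layers for fading and broken outlines. Stain E-cadherin, β-catenin and keratin 10, including a 48-hour sample.

Junction damage and nuclear YAP should carry over, but neither implies more pMLC. If the signal falls, check IL-8 induction and the rise in parallel monolayers before blaming your cytokines. Remember that staining does not measure force.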